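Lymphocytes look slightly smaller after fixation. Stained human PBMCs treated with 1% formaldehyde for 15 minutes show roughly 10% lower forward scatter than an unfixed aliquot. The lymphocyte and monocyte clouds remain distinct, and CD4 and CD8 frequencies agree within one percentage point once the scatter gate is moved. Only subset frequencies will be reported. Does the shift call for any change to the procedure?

No change is needed. A small drop in forward scatter is normal after formaldehyde fixation, and your distinct populations and matching CD4 and CD8 frequencies show that it isn't affecting your readout.

Set the scatter gate on fixed cells, and keep the fixation time and the delay before acquisition consistent across samples.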